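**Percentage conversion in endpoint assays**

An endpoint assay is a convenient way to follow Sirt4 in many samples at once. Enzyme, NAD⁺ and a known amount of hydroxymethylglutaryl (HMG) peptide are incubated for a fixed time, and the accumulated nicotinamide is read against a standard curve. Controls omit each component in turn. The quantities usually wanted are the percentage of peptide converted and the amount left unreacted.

Calculate percentage conversion as 100 × f × N / S, where N is blank-corrected nicotinamide, S is starting peptide, and f is the product formed per nicotinamide released. Unreacted peptide equals S − f × N.

Setting f to 1 works for acetyl peptide. HMG peptide, however, prompts Sirt4 to hydrolyze additional NAD⁺ without deacylation, bringing f down to roughly 0.4. A reaction that appears 75% complete may thus be only 30% complete. Omission controls give no warning, since the side reaction also requires enzyme, peptide and NAD⁺. Merely detecting some product does not settle the matter either.

To determine f, stop initial and final samples with an equal volume of 0.5% trifluoroacetic acid and measure both peptide forms by HPLC or LC-MS against standards. Allow for dilution, then divide the product gained by N for that same incubation. The fall in substrate should equal the rise in product.

The value 0.4 is not firmly established and applies only to Sirt4 with HMG peptide. Whenever later work depends on an accurate concentration, measure the product directly.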